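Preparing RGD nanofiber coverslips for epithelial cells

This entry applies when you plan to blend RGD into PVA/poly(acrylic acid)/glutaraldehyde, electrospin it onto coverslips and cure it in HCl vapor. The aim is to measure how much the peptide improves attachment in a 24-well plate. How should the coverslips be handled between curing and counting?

Attachment gains come from peptide that stays in the fibers. Water gradually extracts it, so cells clump or detach on undamaged-looking mats.

1. Soak first in 1 M NaOH for 12 hours at room temperature, because this retains the peptide.
2. Wash with medium until its pH remains normal, because residual alkali harms cells.
3. Include NaOH-treated plain PVA and water-soaked RGD mats, to separate peptide retention from surface effects.
4. A few hours after seeding, shake at 50 rpm for 10 minutes to dislodge loose cells, then count. Accept batches that beat both controls.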